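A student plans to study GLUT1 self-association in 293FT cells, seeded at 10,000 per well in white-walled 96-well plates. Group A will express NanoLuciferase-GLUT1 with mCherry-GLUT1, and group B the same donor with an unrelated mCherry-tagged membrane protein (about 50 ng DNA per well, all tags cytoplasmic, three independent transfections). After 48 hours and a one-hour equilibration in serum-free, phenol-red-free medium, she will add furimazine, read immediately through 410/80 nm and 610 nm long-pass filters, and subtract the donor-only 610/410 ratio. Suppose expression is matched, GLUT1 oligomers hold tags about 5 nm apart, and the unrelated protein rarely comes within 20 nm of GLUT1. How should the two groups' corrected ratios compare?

I'll start with furimazine, which enters the cells and is oxidized by NanoLuciferase. Most of the resulting light is blue, peaking near 460 nm, but some excitation energy can pass directly to a nearby mCherry. Both tags are cytoplasmic, so no membrane separates them. Their spectral overlap is modest, and with a rough Förster distance of 3.5 to 4 nm, I'd expect about 10 to 20% transfer at 5 nm and essentially none at 20 nm. Donors paired with other donors, endogenous GLUT1 or immature mCherry contribute nothing, and most excited mCherry loses its energy as heat. These losses shrink the signal without erasing it.

Next I follow the escaping blue photons. Could they bounce around the white well, excite distant mCherry and mimic association? To compete, something approaching a percent would have to be absorbed by mCherry. Even at roughly 1 to 10 µM in a cell layer 10 µm thick, its weak blue absorption would capture only about 0.001 to 0.02% per pass. Several reflections won't close that gap, and matched expression gives both groups the same tiny contribution.

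Finally, the light reaches the filters. The 410/80 filter collects only the donor's blue flank, and the long-pass filter discards the shorter part of mCherry's emission. Those fractions are the same in both groups, and NanoLuciferase is bright enough to afford the loss. Its own faint red tail also passes the long-pass filter, which is what the donor-only subtraction removes. Differences in cell number and substrate supply largely cancel in the ratio.

I therefore expect group A to have a clearly higher, positive corrected ratio, although small in absolute terms, while group B sits near zero. Under the stated assumptions, that difference reflects energy transfer within GLUT1 oligomers.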